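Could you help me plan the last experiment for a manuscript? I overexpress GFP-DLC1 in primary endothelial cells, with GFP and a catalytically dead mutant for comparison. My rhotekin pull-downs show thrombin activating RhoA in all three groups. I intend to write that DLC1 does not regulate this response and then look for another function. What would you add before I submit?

Hold that conclusion until you have measured active Rho at the basal membrane. DLC1 can shut down the response there without reducing the cellular total, which is all your pull-down reports.

Add the Rho-GTP relocation sensor dT-2xrGBD to all three groups, keeping its expression low, and plate them equally on fibronectin-coated glass. Use total internal reflection fluorescence microscopy, with the angle and focus held steady, to see sensor arriving at the bottom surface. Record at 10-second intervals for 3 minutes, add thrombin, and continue for 12 minutes.

Subtract background and express each cell's mean footprint intensity relative to its own prestimulus average. Compare groups at a time chosen beforehand, around 2 minutes, in three or more independent experiments. Footprint tracking, vehicle and an inert membrane marker will help exclude movement artifacts.

If only wild-type DLC1 flattens the response, your blots become part of the case for local inhibition, provided you also check total RhoA. Evidence for the size of this effect is limited, so choose cell numbers from a pilot.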